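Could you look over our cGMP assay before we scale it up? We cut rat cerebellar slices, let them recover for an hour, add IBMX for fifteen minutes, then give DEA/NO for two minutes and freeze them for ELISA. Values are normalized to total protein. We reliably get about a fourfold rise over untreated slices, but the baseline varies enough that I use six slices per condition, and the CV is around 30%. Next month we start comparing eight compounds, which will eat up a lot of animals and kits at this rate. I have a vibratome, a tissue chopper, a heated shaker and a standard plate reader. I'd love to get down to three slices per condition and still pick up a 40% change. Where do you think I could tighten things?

I'd switch to pooled tissue, because differences between slices are probably your largest source of noise. Cross-chop the cerebellum at about 350 µm, wash, recover for an hour in oxygenated buffer, and dispense equal aliquots with a wide-bore tip, swirling each time. Three replicates need a CV near 13% to detect a 40% change with 80% power, before correcting for eight comparisons.

- Standardize the DEA/NO. Keep stock on ice in 10 mM NaOH and add it on a timed stagger at 37 °C, since its half-life there is about two minutes.
- Stop every tube identically. Adding HCl to 0.1 M, if your kit allows, avoids variable transfer and freezing times.
- Try blocking NO synthase with 100 µM L-nitroarginine from the start of recovery, unless your compounds act through that enzyme. The cerebellum's own NO may raise and scatter your baseline during IBMX, leaving less room for the donor, which bypasses the block. Compare with vehicle, and keep it if the CV or fold rise improves.
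- Express results relative to the same animal's DEA/NO plus vehicle control, since dividing by a low baseline amplifies noise.
- Keep readings in the middle of the ELISA curve, acetylating if basal samples are too low.

Before scaling up, run six basal and six stimulated aliquots, plus one lysate assayed six times. Scatter in that lysate implicates the ELISA, while scatter only between aliquots implicates tissue handling or protein measurement.

If chopping weakens the response, use vibratome slices halved into matched control and treated pairs. Either way, test all eight compounds in each animal where tissue allows, and plan on at least three or four rats, since animals are your independent replicates.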